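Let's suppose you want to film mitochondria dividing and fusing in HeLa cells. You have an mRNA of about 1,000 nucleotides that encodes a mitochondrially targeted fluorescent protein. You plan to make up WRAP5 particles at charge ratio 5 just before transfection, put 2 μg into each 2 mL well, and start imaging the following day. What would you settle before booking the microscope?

Settle the dose, because you want to film healthy cells. With newly made particles, your plan lets about a fifth or more of their lactate dehydrogenase escape, and a fifth already counts as toxic. At 1 μg, new particles are nontoxic.

The same 2 μg mixture, after 30 or 90 days at 4 °C, causes very little leakage and still produces protein. Whether it beats the smaller dose remains open. It earns its place only by being nontoxic and brighter than fresh 1 μg on the same plate, in two batches. Short of that, make your movies with fresh 1 μg.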